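Substances that travel with a sample can hinder the reaction meant to detect it, while clean standards escape.

Sheep nasal swabs are one example. Even purified DNA from them can inhibit PCR for a respiratory bacterium, possibly because background DNA is so plentiful. A tenfold dilution can therefore reveal carriers that the undiluted extract misses.

Blood tests for oxidised glutathione are another. A protective reagent is removed with dichloromethane before an enzyme does the measuring. When the extract makes up much of the reaction, samples can then read low against untreated standards, probably because some solvent stays dissolved and slows the enzyme.

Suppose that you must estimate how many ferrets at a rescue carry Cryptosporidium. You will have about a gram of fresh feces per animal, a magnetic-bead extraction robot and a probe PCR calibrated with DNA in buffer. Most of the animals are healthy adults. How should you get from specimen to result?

Here too, a messy material feeds a sensitive enzyme, which may falter at whatever purification leaves behind.

| Part | Sheep | Blood | Ferrets |
|---|---|---|---|
| Interferent | Swab material | Probably solvent | Possibly fecal residues |
| Reaction | PCR | Enzyme assay | PCR |
| Error | Missed carriers | Low amounts | Prevalence too low |

Cat feces, extracted directly on beads, can inhibit PCR almost without exception. A solvent wash removes three to four cycles of delay and tends to raise DNA yield. Ferret feces need their own test:

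- In a hood, mix 100 mg vigorously with 1 mL of 2:1 chloroform:methanol.
- Spin for five minutes and keep all the solids.
- Dry at 40°C for ten minutes, or until no solvent remains, then extract.
- Compare with unwashed aliquots, adding control DNA to each PCR. More than one cycle of delay relative to water indicates inhibition.
- Keep the wash if that delay falls and known positives appear no later.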